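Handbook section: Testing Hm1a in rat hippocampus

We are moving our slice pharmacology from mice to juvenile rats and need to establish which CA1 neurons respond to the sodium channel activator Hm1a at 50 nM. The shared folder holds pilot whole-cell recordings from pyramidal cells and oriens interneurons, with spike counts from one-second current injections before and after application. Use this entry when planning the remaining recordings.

Make synaptically evoked spike probability your main outcome. Step counts can stay flat in responsive cells, probably because somatic injection bypasses dendritic amplification.

1. Hold cells near −60 mV in current clamp with at most 50 pA. Omit synaptic blockers to keep the circuit working.
2. Adjust Schaffer collateral shocks until ten at 1 Hz evoke four to six spikes. Here, a few millivolts can convert failures into spikes.
3. Add Hm1a and repeat without touching the intensity, since readjusting would cancel the effect. Expect probability to rise in both wild-type cell classes despite intact inhibition, so pyramidal cells cannot serve as negative controls.
4. Only then restore 50% firing and divide the new intensity by the original. A ratio below one indicates greater excitability.
5. Follow the fiber volley and field EPSP slope, because the drug could also alter the input.
6. Compare groups against time-matched vehicle recordings, because probability drifts and ten trials cannot reliably classify one cell.

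These expectations come from juvenile mice, so confirm them against vehicle in your first rats.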